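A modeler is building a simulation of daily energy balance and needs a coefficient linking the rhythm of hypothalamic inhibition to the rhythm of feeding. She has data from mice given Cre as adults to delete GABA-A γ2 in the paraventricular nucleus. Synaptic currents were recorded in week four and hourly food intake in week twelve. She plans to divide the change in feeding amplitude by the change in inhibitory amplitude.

Begin with what generates each measurement. Approximate the nucleus's output as O(t) = N × r(t), where N is the number of living neurons and r(t) is their mean firing rate at time of day t. Feeding responds to O. An electrode samples only living cells, so it tells us nothing about N.

Her ratio therefore assumes that N stays fixed. Yet adult γ2 deletion can give convincing disinhibition at week four and cell death by weeks eight to twelve. Output then loses its daily swing whether N falls or r stops cycling, and feeding cannot separate the two.

It follows that N must be measured. Count neurons without relying on the viral reporter, and stain for cleaved caspase-3, at weeks four, eight and twelve, alongside Cre-injected wild types. The share of the phenotype due to death is unknown, so no standard correction exists.

To isolate the rhythm, N and average inhibition must both be preserved. Inject Cre into adults carrying floxed γ2 plus a Cre-activated constitutive copy. Verify level, near-normal protein at four daily times, retained currents with no day–night difference, and endpoint survival. Estimate the coefficient from those animals.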